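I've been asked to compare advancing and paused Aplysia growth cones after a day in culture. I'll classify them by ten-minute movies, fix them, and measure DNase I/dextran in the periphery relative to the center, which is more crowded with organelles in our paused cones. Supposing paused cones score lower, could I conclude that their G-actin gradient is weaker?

I'd be treating a total as one ingredient while the other ingredients vary between groups. Anything else that registers gets booked as target. Mitochondrial aggregation assays have this trouble: the pellet is all called aggregate, yet some disperses on sonication, possibly because it is poorly extracted membrane.

My probe also labels filament pointed ends and mitochondria. From the little known in Aplysia, that residual peaks centrally, where mitochondria also exclude dextran. Peripheral enrichment is therefore probably underestimated, perhaps more so in paused cones. I could mistake organelle crowding for a flattened monomer gradient.

So both classes need their own sisters permeabilized alive, about a dozen cones each. I'll give them four minutes in 1% Triton in stabilizing buffer with phalloidin and taxol, wash, fix, and stain everything with 5 µg/mL DNase I. Dividing extracted by fixed-first intensity gives each region's residual fraction. I'll report those with the scores, and claim a weaker gradient only if differing residuals can't plausibly explain the gap.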